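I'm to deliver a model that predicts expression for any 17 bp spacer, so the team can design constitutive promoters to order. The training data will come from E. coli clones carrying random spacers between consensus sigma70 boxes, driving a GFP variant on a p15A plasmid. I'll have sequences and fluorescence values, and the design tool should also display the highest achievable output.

My training clones will be skewed whether bright or dim, and a held-out set will share that bias. Weak translation isn't protection I can bank on.

Before fitting, I'll request the same pool cloned without boxes, plus a 15 bp spacer library, using matched DNA and cells. I'll compare colony yields, then each position's motif frequencies against those controls and chance. If only the training library departs, I'll mark the model as fitted to selected clones, avoid equating enrichment with strength, and display the top measured output as a lower bound on what's achievable.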